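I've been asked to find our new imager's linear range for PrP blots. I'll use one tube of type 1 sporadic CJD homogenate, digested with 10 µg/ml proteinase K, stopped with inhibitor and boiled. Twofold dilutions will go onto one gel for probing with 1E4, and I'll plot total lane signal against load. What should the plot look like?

Continued digestion while I pipette is the obvious concern, but the enzyme will already be inactivated. More interesting is that these bands may not be what their sizes imply, since distinct fragments can share a position. With 1E4 and digestion this mild, type 1 can show a type 2-like 19 kDa band, probably a fragile fragment that the antibody favors.

That may well happen on my blot. It only misleads, though, if I infer a type from it, and I'm asking how signal follows load. Every lane holds the same fragments in the same proportions, whatever they are.

I expect signal to halve with each dilution through the usable range, perhaps flattening at high loads and meeting background at low ones. I'll use the digest as planned and report the straight part.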